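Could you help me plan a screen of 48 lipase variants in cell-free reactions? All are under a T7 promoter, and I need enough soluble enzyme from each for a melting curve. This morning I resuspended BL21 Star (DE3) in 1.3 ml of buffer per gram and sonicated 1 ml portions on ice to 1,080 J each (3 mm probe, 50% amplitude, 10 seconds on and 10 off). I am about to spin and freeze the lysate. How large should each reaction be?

Give the clarified extract an hour at 37°C and a second spin before you freeze it. This step, called run-off, is commonly skipped for BL21 Star, which works well near 540 J/ml with your settings. You delivered twice that dose. Such harsh lysis costs activity that run-off helps recover, so freezing directly would mean sizing the whole screen around a needlessly weak extract.

1. Add DTT to 3 mM and clarify at 12,000 × g for 10 minutes at 4°C.
2. Freeze a few aliquots as controls. Incubate the remainder, repeat the spin, and flash-freeze the supernatant.
3. Express the parent lipase in both extracts, in triplicate, for 20 hours at 30°C. Measure soluble lipase, since the size of the recovery is uncertain and GFP may favor a different extract.
4. For the better extract, divide the micrograms needed per melting curve by the yield in micrograms per microliter. That is your minimum reaction volume, to which you should add a margin for purification losses and weaker variants.

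Next time, aim for 540 J/ml and freeze directly, which usually gives the most protein.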